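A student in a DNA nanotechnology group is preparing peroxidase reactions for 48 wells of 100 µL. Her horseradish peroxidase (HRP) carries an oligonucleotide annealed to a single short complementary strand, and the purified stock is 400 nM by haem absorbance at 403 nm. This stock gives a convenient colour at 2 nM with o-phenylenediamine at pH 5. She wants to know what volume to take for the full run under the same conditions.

The calculation follows from what produces the colour.

1. At fixed substrate concentrations, the blank-corrected initial slope is v = a × k × E. Here E is enzyme concentration, k is turnover under those conditions, and a converts product concentration into absorbance.

2. A stock measurement counts some kind of particle at concentration C. If each particle carries an average of n enzymes, then E = n × C, and v = a × k × n × C.

3. Relative to free conjugate with turnover k₀, activity per particle is therefore r = n × k / k₀. Matching a reference concentration requires C = reference concentration / r.

4. This matters when HRP is housed in hollow origami and counted by DNA absorbance. Empty structures reduce n, and confinement may change k. Open tubes at pH 5 can have r near 0.2 with o-phenylenediamine and lower with tetramethylbenzidine, whereas highly loaded closed cages can raise turnover almost tenfold with ABTS at pH 7.5. The evidence points both ways and the explanation is untested. Anyone using such structures should obtain r from their own slopes, measured beside free conjugate in matching buffer and substrate.

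5. This student's DNA is just a short duplex, with no cavity, and her reading at 403 nm counts the enzyme's haem. There are no empty carriers in that number. Her 2 nM target also comes from this very material, so r = 1 and the ordinary dilution holds.

6. The amount needed is 2 nM × 100 µL × 48 / 1000 = 9.6 pmol. At 0.4 pmol per µL, that is 24 µL of stock.

7. Allowing a quarter extra for dispensing gives 30 µL of stock for 6 mL of final reaction mixture.

She can go ahead with her normal blanks and reading time, adding peroxide last to start the reactions.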